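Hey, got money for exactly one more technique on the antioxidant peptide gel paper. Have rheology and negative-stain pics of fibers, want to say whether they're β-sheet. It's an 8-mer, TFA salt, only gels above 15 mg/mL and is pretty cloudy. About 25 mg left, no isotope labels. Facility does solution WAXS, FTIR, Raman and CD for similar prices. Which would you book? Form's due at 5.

Book FTIR. It gives a widely accepted β-sheet assignment on the intact, cloudy gel, needs no labels and uses only a few milligrams. On the form, ask for solution or gel transmission FTIR in D₂O, with CaF₂ windows and a 25 to 50 µm spacer, at 2 to 4 cm⁻¹ resolution and 128 scans.

The main catch is TFA, which absorbs near 1673 cm⁻¹. It won't hide the main β-sheet band at about 1615 to 1635 cm⁻¹, but it interferes with fitting and with the weak band near 1685 to 1695 cm⁻¹. I'd run the TFA salt first, since that's the material in your rheology, alongside a sodium TFA blank. For a cleaner spectrum, freeze-dry about 5 mg three times from 5 to 10 mM HCl, then check that it still gels at the same pH.

Make 100 µL at 20 mg/mL, or whatever you used for rheology, which costs about 2 mg per prep. Try one in a vial first to confirm that it gels in D₂O, remembering that pD is the meter reading plus 0.4. Load before it sets if you can, age it as usual and subtract matched buffer. Run a duplicate and, ideally, a non-assembled control. A strong, narrow band near 1620 cm⁻¹ supports β-sheet, whereas a broad one near 1645 cm⁻¹ suggests disorder. If the facility only offers ATR, measure the wet gel under a cover, because drying can itself create β-sheet.

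WAXS would be my second choice, and the better one if you need to argue for cross-β packing, but the 4.7 Å peak can be faint at 2% peptide in water. Some short peptides also form β-sheet fibrils that lack this peak altogether, probably because of how they pack, so a negative result would leave you still needing FTIR. CD suffers from scattering and absorbance in a gel like this, and diluting may change the structure. Raman can work, but is weak at this concentration and vulnerable to fluorescence.

With the FTIR β-sheet band and your micrographs, you can describe the gel as containing β-sheet-rich fibers, with about half your peptide left for revisions.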